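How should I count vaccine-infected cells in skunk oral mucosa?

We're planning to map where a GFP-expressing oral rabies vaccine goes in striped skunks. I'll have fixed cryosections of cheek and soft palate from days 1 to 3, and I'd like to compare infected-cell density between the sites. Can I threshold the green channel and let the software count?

Check it against a nucleoprotein (N) antibody first. In fixed fox tonsil given SAD L16 GFP, some cells stain for N while showing no GFP fluorescence, and N seems to become more dominant on the second and third days. This is qualitative image evidence, and whether skunk mucosa behaves likewise is an open question. If it does, your software could skip infected cells.

Stain early, late and uninfected sections from both sites. Hold the acquisition settings constant and take your cutoffs from the uninfected tissue. Have the software detect N-positive cells, then read GFP within each outline. For every site and day, calculate cell densities and divide the N-only count by the total N-positive count.

The larger count isn't automatically the better one, because N-only objects could be dead material or phagocytes holding antigen. If they're plentiful or becoming more so, bring in cell-type markers. Include intact epithelial cells with inclusions as having been infected, and list phagocytes and remnants on their own. If N-only cells are rare throughout, go ahead with your green threshold.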